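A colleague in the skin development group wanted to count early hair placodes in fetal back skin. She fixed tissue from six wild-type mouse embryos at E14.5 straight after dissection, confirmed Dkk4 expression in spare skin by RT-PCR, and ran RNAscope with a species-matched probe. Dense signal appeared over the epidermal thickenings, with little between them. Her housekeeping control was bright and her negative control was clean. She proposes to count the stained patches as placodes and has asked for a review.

Go ahead and count the Dkk4-positive thickenings, using one scoring rule for every embryo. Dkk4 is a strong placode marker in this tissue, and the signal lies where the morphology says it should.

The marker becomes a problem when it is carried over to uncultured human fetal skin. There, DKK4 is essentially undetectable in sections even when RT-PCR gives a band, so placodes need another marker and the probe needs validation on WNT-stimulated explants. These samples are from mouse embryos, so that concern does not apply, and the existing controls are sufficient.

The work can be finished in the ordinary way.

1. Define a placode as a contiguous patch of epidermal signal above negative-control background that coincides with a local thickening. Fix the threshold before counting, so that it cannot drift between samples.
2. Sample the same region of back skin in each embryo. Follicle development varies with body site, and inconsistent sampling would add variation.
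3. Image all slides with the same settings. Exclude folded, torn or very oblique sections, along with any area where the housekeeping signal is poor.
4. Space the scored sections far enough apart to avoid counting a placode twice, or follow each patch through serial sections.
5. Divide the number of placodes by the length of epidermis examined. Report this as placodes per millimetre of section, since it is not a direct measure of number per unit area.
6. Calculate one value per embryo, then summarise the six values and their spread. Sections from the same animal are not independent replicates.

The figure should include a representative field and both controls, with the species, stage and body site in the legend. Her reading of the patches as placodes is sound, and no further validation is needed before she starts.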